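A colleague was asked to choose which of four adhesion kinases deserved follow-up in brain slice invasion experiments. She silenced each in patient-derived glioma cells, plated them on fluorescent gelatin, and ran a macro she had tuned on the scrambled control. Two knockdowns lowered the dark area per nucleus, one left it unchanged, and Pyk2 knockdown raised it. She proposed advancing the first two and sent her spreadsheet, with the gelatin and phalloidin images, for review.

The shortlist should wait until someone has looked at the raw images from each knockdown. Silencing an adhesion kinase can make cells rip a coating that holds under controls. The macro counts the bare glass as digestion, so a good target could land at the bottom of the ranking.

She should code the files and view gelatin beside phalloidin before any flattening. Sharp gaps adjoining bright, crumpled gelatin suggest tears, particularly near cells with heavy stress fibers. Rimless dots near actin puncta suggest digestion. She should remove tears and folds from both the background estimate and the degradation mask, apply a common threshold, and divide digested area by nuclei from the same retained regions.

Each candidate then needs its torn area and fraction of excluded cells listed. Because exclusion may discard the most affected cells, she should compare rankings with and without it across experiments. These visual criteria are unvalidated, so doubtful gaps warrant a repeat with GM6001, which should suppress digestion and leave tears. Any knockdown whose gaps cannot be classified should be marked unquantifiable and left unranked.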